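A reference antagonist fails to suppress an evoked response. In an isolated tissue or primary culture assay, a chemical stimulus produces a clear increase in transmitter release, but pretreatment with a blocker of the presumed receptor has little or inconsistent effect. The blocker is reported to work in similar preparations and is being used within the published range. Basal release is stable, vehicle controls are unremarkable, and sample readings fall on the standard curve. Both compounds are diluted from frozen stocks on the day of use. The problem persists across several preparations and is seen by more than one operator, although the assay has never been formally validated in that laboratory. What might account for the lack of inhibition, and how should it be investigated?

Most likely the stimulus is releasing transmitter by another route, especially if its concentration is high. It may also be outcompeting the antagonist. Next, suspect blocker that has degraded, precipitated or stuck to plastic, then inadequate exposure or a species difference in potency.

Make fresh stocks, preincubate for 20 to 30 minutes and keep the blocker present during stimulation. In matched preparations, test it against both your stimulus and a selective agonist, each near its half-maximal concentration.

If both are blocked, the original problem was dose, stock or timing. If only the selective agonist is blocked, your stimulus probably has another target. If neither is, try a structurally unrelated antagonist.

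Should release persist, calcium-free buffer and an LDH measurement help distinguish exocytosis from damage. Also assay the stimulus without tissue to exclude interference.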